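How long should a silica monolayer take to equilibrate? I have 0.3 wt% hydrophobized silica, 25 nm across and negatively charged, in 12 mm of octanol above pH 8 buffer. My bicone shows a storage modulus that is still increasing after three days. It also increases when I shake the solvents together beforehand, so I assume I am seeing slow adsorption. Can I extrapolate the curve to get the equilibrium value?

Do not extrapolate yet, because you may be measuring a growing sediment. Your interface is probably negative and can repel even hydrophobized negative silica. Dissolved water, meanwhile, seems to let these particles aggregate in octanol. They then sink much faster than the Stokes velocity for 25 nm suggests, and a bicone responds whether they adsorb or merely lie there.

Shaking the solvents together stopped water transfer, but it also put your particles in wet oil from the first minute. It may have made the problem worse.

The most useful thing you can do is leave four dispersions standing for three days: one in dry octanol, one partly wet, one saturated, and one initially dry over your buffer. Use 12 mm of oil and the same material as your cell, since a handy plastic tube may give false reassurance. Watch for haze and sample the supernatant concentration.

Then estimate how many monolayers have fallen using N ≈ ΔcH/(0.6ρd). Here Δc is the drop in mass concentration, H is oil depth, and ρ and d are particle density and diameter. If you lost a tenth of your silica, about 0.25 kg/m³, a density of 2,000 kg/m³ would give roughly 100 layers.

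Should water prove to drive settling, switch to dried octanol and analyze only the stretch before much has deposited. Amplitude sweeps on the later sediment do not characterize a film.

Check adsorption with pendant drops at several pH values against particle-free blanks, ideally adding positive silica as a control. A tension decrease counts once impurities are excluded, while a null result leaves sparse adsorption possible.

With haze and unchanged tension, describe your curve as probable sedimentation with no evidence of spontaneous adsorption. The evidence behind this advice is indirect and from one system, so find your own time window. Your silica may still stabilize emulsions, because vigorous mixing can overcome the repulsion.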